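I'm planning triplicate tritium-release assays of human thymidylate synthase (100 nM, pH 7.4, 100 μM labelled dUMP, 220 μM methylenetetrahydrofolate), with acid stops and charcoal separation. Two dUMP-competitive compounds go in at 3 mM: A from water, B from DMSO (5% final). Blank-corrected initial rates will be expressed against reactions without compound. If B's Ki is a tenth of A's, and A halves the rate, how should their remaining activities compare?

B brings 5% DMSO with it, roughly 0.7 M, while A brings none. If the reactions without compound also lack DMSO, any solvent effect on the enzyme will be credited to B. Whether that matters depends on its size relative to the difference you expect.

For competitive inhibition, the fraction of activity remaining is 1/(1 + [I]/IC50), where IC50 = Ki(1 + [dUMP]/Km). A halves the rate at 3 mM, so its IC50 under your conditions is 3 mM. B faces the same substrate concentration, so a tenfold lower Ki gives an IC50 of 0.3 mM and a remaining activity of 1/(1 + 10), or about 9%. You do not need to know Km, because the substrate term is the same for both. Both compounds are also in vast excess over 100 nM enzyme, so their free and added concentrations are effectively equal.

Now suppose, as a rough allowance, that 5% DMSO shifts the rate by 20% in either direction. B would then read about 7% or 11%. Even if the solvent halved the rate, B would read about 4.5% and remain clearly the stronger inhibitor. To bring B level with A, DMSO would have to raise the inhibited rate more than fivefold, which is implausible. The solvent could bias a precise Ki calculated from these rates, and including 5% DMSO in every tube takes care of that, but it will not overturn this comparison.

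Expect about 50% activity remaining with A and about 9% with B. A therefore leaves roughly 5.5 times as much activity as B, a gap that triplicate initial rates should resolve easily. The ratio falls short of ten because remaining activity becomes proportional to Ki only when both compounds are well above their IC50 values.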